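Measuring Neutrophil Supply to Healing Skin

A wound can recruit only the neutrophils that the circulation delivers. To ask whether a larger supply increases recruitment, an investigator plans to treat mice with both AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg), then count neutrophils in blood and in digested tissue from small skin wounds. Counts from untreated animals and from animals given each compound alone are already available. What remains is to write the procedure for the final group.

Separate the injections by 20 minutes, giving AMD3100 first. Mice have tolerated this sequence, whereas the same doses delivered together can cause rapid death, even in wild-type controls. Safety with each compound alone therefore does not establish safety with both. Anticipate a roughly additive, 10- to 14-fold increase in blood neutrophils, no more than about twice the single-compound response. The hazard is poorly documented and may not be universal, since laboratories report mixed outcomes. Confirm tolerance of the sequence in a few continuously observed animals, with humane endpoints fixed in advance.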